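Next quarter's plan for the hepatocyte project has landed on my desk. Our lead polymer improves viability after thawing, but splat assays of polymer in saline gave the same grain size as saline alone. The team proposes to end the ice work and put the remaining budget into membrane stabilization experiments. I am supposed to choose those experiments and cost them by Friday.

This budget assumes that recrystallization inhibition is excluded, but neither sample contained hepatocytes. Cells can bring out activity that saline tests miss, although the evidence is slim and may not apply to ours.

Before committing the money, I'll schedule triplicate splats of saline, polymer, washed cells, and polymer plus washed cells, at our working dose and matched freezing density. With G as mean largest grain size, I'll compare G(polymer + cells)/G(cells) against G(polymer)/G(saline). A first ratio clearly below both one and the second keeps the ice work funded. If neither shows inhibition, redirecting the money is much easier to defend.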